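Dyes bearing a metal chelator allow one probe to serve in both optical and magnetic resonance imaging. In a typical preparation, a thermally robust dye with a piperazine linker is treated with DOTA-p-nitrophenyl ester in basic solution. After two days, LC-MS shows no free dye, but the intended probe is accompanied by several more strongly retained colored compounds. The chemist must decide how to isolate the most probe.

Collecting only the expected peak can waste much of the probe, because the later compounds may be the same conjugate with one to three p-nitrophenyl groups on its chelator. Look for successive mass increments of 121.02. If they appear, stir the still-basic reaction mixture at 70 °C for about 3 hours, which cleaves these groups and leaves the desired product. Confirm the conversion by LC-MS, and only then purify by HPLC. The gain depends on the batch and is best judged from traces taken before and after heating.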